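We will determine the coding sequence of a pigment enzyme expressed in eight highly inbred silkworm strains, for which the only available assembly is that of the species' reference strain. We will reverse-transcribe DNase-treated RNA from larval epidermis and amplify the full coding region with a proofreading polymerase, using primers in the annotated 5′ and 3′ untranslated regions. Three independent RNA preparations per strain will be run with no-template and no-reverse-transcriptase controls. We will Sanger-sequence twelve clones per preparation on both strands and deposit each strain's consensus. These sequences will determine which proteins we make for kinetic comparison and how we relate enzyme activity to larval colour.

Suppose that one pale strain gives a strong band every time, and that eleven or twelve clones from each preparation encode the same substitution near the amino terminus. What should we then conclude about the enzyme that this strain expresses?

A substitution found in nearly every clone from three independent RNA preparations is very unlikely to be a copying error. Reverse transcriptase and polymerase mistakes would rarely recur at one position, and an occasional dissenting clone is unsurprising. The controls address genomic DNA and reagent contamination, while the primers lie outside the coding region and cannot have written the change into it. Close inbreeding also makes a hidden second allele unlikely.

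The weakness is that the primers were designed from the reference strain, whose transcript structure the pale strain need not share. A transposon insertion, deletion or splice change could cause most of its transcripts to begin at another exon or end prematurely. Those molecules would lack one primer site and never enter the clone collection. Such changes are plausible causes of reduced pigmentation, so the strain of greatest interest is also one in which this risk deserves attention.

The strong band does not remove that risk, because a scarce transcript can give abundant product once PCR approaches its plateau. Nor does agreement among the clones, since all thirty-six passed through the same primer selection. The amplified sequence could represent nearly all the message in the reference strain and only a small remainder in the pale one. An alternative first coding exon could even mean that the main protein lacks the segment carrying the substitution.

The consequence would be a kinetic comparison using a real but minor protein. Normal activity might wrongly clear the gene, while reduced activity might be credited with a colour difference that actually arises from truncation or low abundance.

I would conclude with high confidence that the strain expresses a transcript encoding this substitution, and deposit it under that description. Whether it encodes the predominant enzyme remains open. Before the proteins are chosen, I ask for one addition: 5′ and 3′ RACE from internal coding primers, using the existing RNA from the pale and reference strains. If the dominant products match the cloned transcript, the authors can reasonably proceed with the substituted protein. If they differ, the construct should follow the dominant transcript.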